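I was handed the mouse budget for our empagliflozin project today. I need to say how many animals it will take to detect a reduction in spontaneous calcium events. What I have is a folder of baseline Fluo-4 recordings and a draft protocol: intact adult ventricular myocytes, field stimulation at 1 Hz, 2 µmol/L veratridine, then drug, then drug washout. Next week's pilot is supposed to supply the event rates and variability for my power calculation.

That 2 µmol/L is a voltage-clamp dose, yet these cells are intact and paced. Sodium can build up beat after beat and bring calcium with it, so I'd probably be basing animal numbers on dying cells.

I'll start the pilot a hundredfold lower, at 20 nmol/L, and tally transients that lack a stimulus. That value isn't well established, so I'll step down for hypercontracture and edge up for unbroken regularity. Once events persist and cells survive through washout, I can use the paired counts, and their variation between mice, to calculate power.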